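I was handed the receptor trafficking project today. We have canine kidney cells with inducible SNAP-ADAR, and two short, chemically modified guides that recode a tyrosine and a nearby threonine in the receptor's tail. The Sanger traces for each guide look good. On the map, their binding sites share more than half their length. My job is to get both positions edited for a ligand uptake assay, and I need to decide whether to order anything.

My first thought was to order one guide for both sites, or to deliver these a day apart. Both ideas assume that a stabilized guide stays on its target. But resisting nucleases does not mean staying bound. These guides appear to edit and move on, and the edit remains, so I will start with both in one mix.

1. I will induce the editor 24 hours ahead and maintain induction.
2. I will reverse-transfect 50,000 cells per well of a 96-well plate with each guide at its validated dose, which for us is 2 pmol each in 150 µL. I should resist adding more, because the guides attach covalently to a shared, finite enzyme pool.
3. I will also run each guide without its neighbor, making up the total dose with a non-overlapping guide that recruits the enzyme. Otherwise I could mistake enzyme shortage for interference.
4. Before reverse transcription, I will sequester residual guides with complementary DNA. Then I will calculate G/(A+G) from the peak heights at each site.
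5. If the yields hold, I will keep the mixture. If they drop with any partner, I will titrate the dose. I will consider staggering or redesign only if the overlapping pair alone suffers.
6. For uptake, I will transfect both again at 48 hours and add ligand at about 72 hours. Old receptor needs time to turn over, and editing fades after about three days in rapidly dividing cells. That schedule comes from single guides and may need adjusting.
7. If I need the fraction of transcripts carrying both edits, I will sequence individual amplicons, since bulk traces only set bounds on it.

Support for mixing is thin, and it is not a proven optimum, so I will keep step 3. For now, I need no new guide against this receptor.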